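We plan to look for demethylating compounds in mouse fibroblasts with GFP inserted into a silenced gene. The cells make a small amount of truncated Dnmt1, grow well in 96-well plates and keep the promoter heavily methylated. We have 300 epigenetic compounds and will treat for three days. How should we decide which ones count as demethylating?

Your cells depend on a reduced version of a protein with several jobs, and such changes seldom affect only one. A YAP mutation meant to block binding to TEAD, for example, also weakens binding to another partner, SRF, so TEAD gets undeserved credit. Your Dnmt1 may maintain methylation but recruit histone-modifying repressors badly. Counting green wells would then overcount demethylators.

Retained methylation doesn't guarantee intact silencing. In a human colorectal DNMT1 hypomorph, EZH2, EED or class I HDAC inhibitors alone can induce a reporter roughly tenfold without demethylation. For fibroblasts this is only a suspicion, so titrate around 1 µM tazemetostat and 300 nM mocetinostat for 72 hours, alongside parental cells. Use GFP to shortlist compounds, and call them demethylating only when promoter bisulfite sequencing agrees.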